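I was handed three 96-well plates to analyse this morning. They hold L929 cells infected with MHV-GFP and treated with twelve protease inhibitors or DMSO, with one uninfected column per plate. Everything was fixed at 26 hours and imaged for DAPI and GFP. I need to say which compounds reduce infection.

Twenty-six hours is late for a virus that fuses and kills cells. Dying syncytia can lose GFP while still attached, so a green threshold would call their nuclei uninfected, probably most often in my DMSO wells. That could hide a working inhibitor.

I will find syncytia from DAPI alone, merging neighbouring nuclei and keeping large clusters. My cutoffs must recover examples I mark by hand and find almost nothing in equally dense uninfected wells. Then I will report syncytia beside GFP area and nuclear count, looking for compounds that lower the first two and preserve the third.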